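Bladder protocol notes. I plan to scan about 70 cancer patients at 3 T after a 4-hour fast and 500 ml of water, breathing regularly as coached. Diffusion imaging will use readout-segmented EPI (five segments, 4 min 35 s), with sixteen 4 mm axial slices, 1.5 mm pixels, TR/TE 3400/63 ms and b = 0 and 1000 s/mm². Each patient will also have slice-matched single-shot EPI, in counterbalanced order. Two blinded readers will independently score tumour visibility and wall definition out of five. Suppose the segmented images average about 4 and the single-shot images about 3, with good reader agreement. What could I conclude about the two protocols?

Segmenting the readout shortens echo spacing, reducing susceptibility distortion and T2* blurring, so a sharper wall is physically expected. Bladder filling between scans could alter its appearance, but counterbalancing spreads that across both protocols. Motion during the longer acquisition would tend to penalise the segmented images, so it would not explain their advantage. Each patient provides a slice-matched comparison, and a one-point gap across about 70 pairs, with blinded readers agreeing, is substantial. I would report it with a Wilcoxon signed-rank test and a confidence interval. I could conclude that, at these settings, readout-segmented EPI gives better reader-rated tumour visibility and bladder wall definition than single-shot EPI.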